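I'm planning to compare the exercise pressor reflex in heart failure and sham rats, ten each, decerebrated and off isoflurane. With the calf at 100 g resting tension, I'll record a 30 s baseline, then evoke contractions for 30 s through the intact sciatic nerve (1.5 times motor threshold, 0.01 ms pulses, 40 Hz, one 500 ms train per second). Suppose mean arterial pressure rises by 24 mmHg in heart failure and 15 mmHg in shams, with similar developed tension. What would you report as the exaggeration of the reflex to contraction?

The pressure rise can be attributed to contraction only if the stimulus drives motor axons without appreciably exciting the thin sensory fibres in the same nerve. Because the sciatic nerve is intact, any group III or IV axons fired at the electrode would signal directly to the spinal cord and raise pressure regardless of what the muscle did.

The stimulus settings make this unlikely. Motor threshold reflects the largest, most excitable axons. Group III fibres generally need several times that current, and unmyelinated group IV fibres need roughly tens of times as much. A pulse of only 0.01 ms favours large fibres further, because thin fibres respond poorly to very brief pulses. At 1.5 times motor threshold, large group I and some group II afferents will fire, but these have little pressor effect. To account for the result, direct activation would have to add 9 mmHg more in heart failure than in shams, which is implausible with so little thin-fibre recruitment. Repeating the stimulation after neuromuscular blockade, with ventilation maintained, is the usual confirmation and should leave almost no pressure response.

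A second possibility is that the groups receive different muscular stimuli. Equal resting tension and similar developed tension argue against a difference large enough to explain a response 1.6 times as great. Decerebration and withdrawal of isoflurane also remove most of the concern about central command and anaesthetic depression.

The result should be reported as an exercise pressor reflex that is 9 mmHg greater in heart failure, 24 versus 15 mmHg, which is a 60% exaggeration at similar developed tension. The confidence interval for that difference, baseline pressures and tension-time integrals should accompany it.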